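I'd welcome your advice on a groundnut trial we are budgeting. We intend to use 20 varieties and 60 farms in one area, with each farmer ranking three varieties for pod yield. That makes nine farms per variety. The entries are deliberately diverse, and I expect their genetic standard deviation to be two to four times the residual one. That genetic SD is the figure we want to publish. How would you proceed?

First, budget for many more farms or for weighing pods. At your expected ratio and replication, deriving means from ranks and weighting them by precision tends to underestimate the genetic SD, and the model may fail to fit. A clear variety order offers no protection.

Even ratios under two call for about 30 replicates, which means 200 farms for you. Your range could require more than 100 replicates, or roughly 700 farms and up.

Second, size the trial by simulation. With the residual SD at one, try genetic SDs of 2, 3, 4 and 6, running each at least 30 times per candidate design. Estimate the SD from the simulated yields and from their within-farm ranks, on a common scale, and record how often fitting fails.

Third, act on the comparison. A design is adequate when both routes recover the true value with few failures. When neither does, review the layout and the analysis. When only the ranks come up short or fail often, increase replication. If 60 farms is your ceiling, weigh the pods.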